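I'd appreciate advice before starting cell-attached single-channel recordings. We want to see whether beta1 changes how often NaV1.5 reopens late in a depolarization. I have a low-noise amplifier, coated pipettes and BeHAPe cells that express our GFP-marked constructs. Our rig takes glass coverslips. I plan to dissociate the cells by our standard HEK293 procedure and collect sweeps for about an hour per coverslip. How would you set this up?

What catches my eye is the HEK293 dissociation applied to BeHAPe cells. Resuspension in fresh medium and repeated pipetting make this line bleb, which can stop a gigaohm seal from forming. Single-channel recording depends on an excellent seal even though you never break in.

Give yourself more than a week to condition some medium. Take a culture in IMDM with 10% serum to confluence, continue for another week, and collect the medium through a 0.22 µm filter for storage at 4°C. The day after transfecting, release the cells with Versene, and wash and resuspend them in what you collected. Send them immediately through 10 µm nylon mesh, which separates them with little need for trituration. Seed thinly in the same medium and patch smooth cells 12–16 hours later.

Cut your hour to about 30 minutes from entry into bath, including sealing, and prepare extra coverslips in separate dishes. Plastic is the established surface, so try your glass alongside it. The guidance comes from qualitative whole-cell experience, so confirm your seals and noise before collecting data.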